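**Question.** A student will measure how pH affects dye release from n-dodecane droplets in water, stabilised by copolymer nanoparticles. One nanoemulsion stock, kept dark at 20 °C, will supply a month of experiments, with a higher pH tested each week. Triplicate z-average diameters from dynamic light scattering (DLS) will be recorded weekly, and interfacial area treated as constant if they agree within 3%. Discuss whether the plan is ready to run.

**Model answer.** The plan infers that a population is constant because one statistic describing it is constant. That inference is unsafe whenever the distribution can change shape, since many distributions yield the same average while differing in other properties, including total surface area.

Dodecane is slightly water-soluble and undergoes Ostwald ripening, which reduces interfacial area. In such emulsions, weeks of growth and broadening can leave the z-average nearly untouched, although the reason remains unsettled. Because pH rises with stock age, slower release caused by lost area could be reported as an effect of pH.

The acceptance test must therefore change, as even agreement within 3% does not demonstrate negligible coarsening. The student should examine fresh and weekly samples by analytical centrifugation, in which sizes are separated before detection. Suitable starting conditions are 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm. The volume-weighted distributions should be compared for mean, coarse tail, additional populations and particularly width. If these shift by more than replicates differ, every pH should be tested on emulsion of the same age.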